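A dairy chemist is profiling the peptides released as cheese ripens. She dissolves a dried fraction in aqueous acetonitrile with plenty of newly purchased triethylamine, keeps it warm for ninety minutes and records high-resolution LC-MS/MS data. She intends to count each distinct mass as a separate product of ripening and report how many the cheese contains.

Question 1. Why might she overcount?

Even new trialkylamines can contain aldehydes that condense with N-termini, so one peptide can give two masses.

Question 2. Which spacing should she seek?

Acetaldehyde in triethylamine adds 26.016 Da, divided by charge for m/z. Trimethylamine would give 12.000 and tripropylamine 40.031.

Question 3. How can she prevent this?

She should give the base solution 7–9 mol% n-propylamine, relative to triethylamine, 20 minutes before adding peptides at room temperature. Because evidence is limited, she should verify that the extra peaks are absent from pretreated and base-free samples.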